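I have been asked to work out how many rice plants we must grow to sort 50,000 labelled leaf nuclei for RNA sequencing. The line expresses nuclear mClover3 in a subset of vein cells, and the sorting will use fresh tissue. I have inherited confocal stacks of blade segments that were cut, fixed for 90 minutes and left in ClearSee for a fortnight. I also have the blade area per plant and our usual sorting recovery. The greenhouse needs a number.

A cleared leaf shows only the nuclei whose fluorescence survived processing, and mClover3 survives poorly in unscraped rice blades fixed for 90 minutes. That would have been enough for tdTomato. Here I could undercount, probably missing the faintest nuclei first, and order too many plants. The size of the loss is unknown, so I cannot apply a correction factor.

I need new counts. I will give a wet blade two or three adaxial razor strokes, then fix 5 mm pieces for three hours in fresh 4% formaldehyde and 0.1% Silwet L-77. Both changes matter. They will stay under vacuum at room temperature, vented five times at the start and once every 15 minutes, before two one-minute PBS rinses and clearing.

Wild type will only tell me the background. To check retention, I will compare shallow nuclei in live scraped, just-fixed and cleared parts of that blade, holding settings and depth constant.

Once those agree, I can calculate plants needed as 50,000 divided by the product of labelled nuclei per unit area, blade area per plant and fractional recovery.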